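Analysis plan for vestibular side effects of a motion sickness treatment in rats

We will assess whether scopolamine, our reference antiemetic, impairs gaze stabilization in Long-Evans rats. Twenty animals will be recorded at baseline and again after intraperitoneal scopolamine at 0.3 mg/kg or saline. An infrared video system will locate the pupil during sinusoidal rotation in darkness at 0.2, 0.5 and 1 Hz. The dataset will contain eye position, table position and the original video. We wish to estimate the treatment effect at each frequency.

The comparison requires a measurable pupil in both arms. All rats will therefore receive brimonidine 0.2%/timolol 0.5% in addition to pilocarpine, at baseline and after either injection. Restricting the extra drops to treated animals would make their effects inseparable from the treatment effect.

Pilocarpine by itself is unlikely to suffice, because it stimulates the same sphincter receptors that scopolamine antagonizes. A stronger solution or carbachol would still compete at that site while increasing systemic risk. Brimonidine works on the opposing muscle's nerve supply, where its alpha-2 action lowers the release of noradrenaline that drives dilation.

Support for this approach is limited to practical experience in mice at this scopolamine dose, and the contribution of each ingredient is unknown. We will first measure pupil diameter and usable frames in scopolamine-treated rats in darkness, with and without the added drops.

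That pilot will begin from an unvalidated mouse schedule. We will place 1–2 μL of brimonidine/timolol on the recorded eye when injecting, follow it after five minutes with a similar volume of 1–2% pilocarpine, and remove excess fluid after each. Rotation will begin about 15 minutes later and end within 90 minutes of injection. The lowest dose that sustains tracking will then be fixed for the main experiment.

Saline-injected pilot rats will also be tested with the combination and with pilocarpine only, since brimonidine sedation could depress gain and timolol can lower heart rate. Alertness and temperature will be logged throughout.

Pupil diameter will be reported by arm and used to correct calibration. Gain will equal fitted eye amplitude divided by table amplitude. At each frequency, we will compare change from baseline between arms at matched times, which allows for any decline due to retesting. Cycles will be rejected for poor pupil fits, never for low gain alone, because a weaker reflex is the effect under investigation.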